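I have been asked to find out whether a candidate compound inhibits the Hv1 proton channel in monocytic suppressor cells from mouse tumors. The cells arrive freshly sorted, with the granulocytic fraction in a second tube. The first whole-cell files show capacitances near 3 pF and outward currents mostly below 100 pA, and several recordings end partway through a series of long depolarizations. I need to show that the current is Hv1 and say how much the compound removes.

My instinct is to demand a sizable step current and near-Nernstian tail reversal, but that would probably discard many good cells. Their tails are so tiny that residual leak drags the apparent reversal toward zero. They also seem to dislike long steps, although that is only an impression. I need brief, strong activation and other evidence of identity.

1. I will use strongly buffered solutions with impermeant ions, pH 6.2 inside and 7.4 outside.
2. Holding at −80 mV, I will ramp from −60 to +150 mV over two seconds, every 10–15 seconds.
3. For every sweep, I will fit I = aV + b between −60 and −30 mV, check that this segment is linear and below threshold, and subtract the line throughout. This is essential, since even a 2 GΩ seal passes about 70 pA at +145 mV.
4. I will read the corrected current near +145 mV, averaging two or three stable sweeps.
5. I will take the bath through pH 6.4, 6.2 and 5.7 and back. Current should shrink reversibly as threshold climbs from about −15 mV by roughly 40 mV per unit.
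6. At pH 7.4, I will report I(drug)/I(baseline) at plateau against time-matched vehicle, using few concentrations per cell.
7. I will finish with 200 µM ClGBI, an Hv1 inhibitor that washes out slowly, expecting to lose about three quarters of the current.

A cell counts if leak and baseline are stable, current clearly exceeds subtraction error, and the pH response reverses. These rules are judgment calls, so pilot noise and drift will set my cutoffs.

The granulocytic cells can provide reversal measurements and show, indirectly, whether the compound alters internal pH. ClGBI alone cannot prove identity, and slowed or shifted gating can resemble block on a ramp, so I will add steps wherever cells permit.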